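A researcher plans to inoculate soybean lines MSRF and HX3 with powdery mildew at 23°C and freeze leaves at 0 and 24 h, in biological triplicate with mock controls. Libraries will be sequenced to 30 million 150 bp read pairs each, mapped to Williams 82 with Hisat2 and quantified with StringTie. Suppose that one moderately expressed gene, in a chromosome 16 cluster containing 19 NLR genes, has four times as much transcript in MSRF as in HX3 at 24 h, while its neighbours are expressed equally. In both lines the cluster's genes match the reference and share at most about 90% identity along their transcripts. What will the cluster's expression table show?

Let's follow one transcript from the leaf to the table. At 24 h it sits in an MSRF cell, four times as abundant as its counterpart in HX3. When we cut the leaf, wound signalling begins within minutes, but freezing promptly stops both transcription and decay. To erase a fourfold difference, we would need a substantial delay that affected the lines unequally. Ordinary harvesting straight into liquid nitrogen gives little opportunity for that, so we capture the state we wanted.

Next our molecule is extracted, fragmented, copied and amplified. Its GC content and length affect how efficiently it survives, but its sequence is the same in both lines, so those biases largely cancel in the ratio. They matter more if we compare one gene with another.

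Now its reads must find their origin among 19 related genes. Could they land on neighbours, diluting the real difference and creating false ones? At 90% identity, a 150-base read differs from the closest paralogue at roughly 15 positions, and a non-overlapping pair at roughly 30, while matching its own gene almost perfectly. Hisat2 can easily tell those apart. A locally conserved stretch may yield a few ambiguous pairs, but much of the transcript would have to be nearly identical to change the picture. Both lines match Williams 82, so neither has a mapping disadvantage. With 30 million pairs, a moderately expressed gene should also collect roughly hundreds of fragments or more, ample for this difference.

We therefore expect the 24 h table to show that one gene about four times higher in MSRF than in HX3, a log2 fold change near 2. The other 18 should have ratios near one, with noisier values for any that are barely expressed. The 0 h and mock samples will tell us whether the difference is constitutive or induced by infection.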